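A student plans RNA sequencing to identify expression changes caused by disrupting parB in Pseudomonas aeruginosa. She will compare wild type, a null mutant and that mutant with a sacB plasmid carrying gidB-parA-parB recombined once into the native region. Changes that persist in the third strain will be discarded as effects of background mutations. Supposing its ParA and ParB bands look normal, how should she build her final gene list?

Test the third strain's segregation, swimming and swarming before letting it remove any gene from the list.

**1. Why are the bands insufficient?**

They show abundance, which does not prove function. This kind of integrant can have normal-looking Par levels and remain defective in all three traits. The evidence is one unquantified observation with no established cause. If her strain behaves that way, her filter could discard changes that really arise from the disrupted locus.

**2. How does she obtain a dependable comparison?**

She scores each trait beside wild type and an empty-vector mutant control, matching medium and growth phase. If rescue is incomplete, she selects the second crossover on sucrose and identifies wild-type recombinants by PCR and sequencing. Restoring the locus corrects segregation and motility, which she confirms before extracting RNA.

**3. Which changes belong on the list?**

Changes that disappear on reversion trace to the disrupted locus, although separating ParB loss from polarity still takes ordinary complementation. She should filter with the integrant if it rescues fully, and otherwise use the verified revertant.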